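Dear Marta,

A neurobiologist who briefly tags new proteins and sees them in a distant axon naturally assumes that they were made there. Yet tagging only the cell body can also light up the axon, possibly because protein or tag travels along it. Local manufacture is then overstated.

Someone tracking injected cells by PET faces similar trouble. Dying cells shed their radioactive metal, which lodges in bone, so the scan shows cells arriving where only metal has gone. Both observers have a sound signal whose history is longer than they suppose. Now consider your project.

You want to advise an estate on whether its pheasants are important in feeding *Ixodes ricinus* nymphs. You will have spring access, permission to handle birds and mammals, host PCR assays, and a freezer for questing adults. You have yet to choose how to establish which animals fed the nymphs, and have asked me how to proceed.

Host DNA is your tag, and the adult tick is the axon or bone in which it appears. It could have entered at either of two meals. Call it all nymphal, and animals that mainly feed larvae will gain importance, distorting the pheasants' standing. Unlike those experimenters, you cannot restrict the label or flush it out.

Larval host DNA can persist through two molts, sometimes without any nymphal signal. Collect feeding nymphs from pheasants and other candidate hosts, and base your advice on these. Record adult detections as unresolved between stages, even single ones, and allow that two hosts may be two real meals. Not every lab finds the same carryover, so check yours using adults raised on two known bloods.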